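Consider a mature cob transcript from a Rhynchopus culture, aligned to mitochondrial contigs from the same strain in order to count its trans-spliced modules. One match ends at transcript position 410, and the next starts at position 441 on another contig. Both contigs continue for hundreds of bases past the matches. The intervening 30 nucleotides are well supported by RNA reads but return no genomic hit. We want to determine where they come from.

Diplonemid module ends often undergo dense A-to-I and C-to-U editing, which cDNA reports as A-to-G and C-to-T changes. Aligners stop there, leaving an apparent mini-module. Substitutions preserve length, so an edited end must continue in register into its genomic flank. Writing G as A and T as C in both sequences erases the edits. Therefore, recode and extend both neighbours without gaps, then restore the bases to check the direction of change. With equal base frequencies, 30 positions fit by chance with probability 0.5^30. A fit enlarges existing modules, while failure justifies searching elsewhere.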